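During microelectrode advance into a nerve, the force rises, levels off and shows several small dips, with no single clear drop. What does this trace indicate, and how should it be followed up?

Most likely the tip is entering gradually, tearing through successive layers of epineurium and sticking and slipping as it goes. Nerves often give no single clean puncture, but this trace doesn't prove entry into a fascicle. The nerve could instead be rolling or sliding away, or the electrode could be bowing.

Repeat the insertion with synchronized side-view video. If the dimple relaxes at each dip while a straight shaft disappears into tissue, it is penetrating. If surface landmarks travel with the tip, support the nerve in a groove under slight tension. If the shaft bends, shorten its free length and align it perpendicular to the surface. Choose that length assuming a free tip (K = 2), since skating or rolling can cut the buckling load to as little as an eighth of the pinned value. In a live animal, also hold the stage still to see whether the dips follow breathing or pulse.

Next, pause at depth for 30 to 60 seconds and record the withdrawal. Sustained pulling force supports penetration, though a brief pull may just be surface tension. Confirm placement with evoked recordings, low stimulation thresholds or a dyed track in sections, since stage travel overestimates depth.

If the tip is inside and undamaged, nothing needs fixing. Otherwise, inspect it for hooking, try a sharper tip or a faster advance of around 1 mm/s, and fall back on a small nick in the epineurium.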